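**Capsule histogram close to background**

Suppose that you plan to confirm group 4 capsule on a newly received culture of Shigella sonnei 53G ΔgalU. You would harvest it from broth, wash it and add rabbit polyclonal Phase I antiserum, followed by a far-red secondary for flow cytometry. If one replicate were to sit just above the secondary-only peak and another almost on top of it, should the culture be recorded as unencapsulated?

Histograms like these arise when this deep-rough strain is stained alive. Live cells give low, uneven signals despite making capsule, whereas cells fixed beforehand bind the antiserum strongly. That binding is specific, as fixed cells without the polymer stay negative. Avoiding formaldehyde to protect the capsule's amino groups therefore costs you signal, and fixing tubes that are already stained will not restore it.

**Remedy**

1. Grow a fresh culture to OD600 0.5 and collect the cells.
2. **Before any wash, dilute them to 2 × 10^7 CFU/mL in 0.5% formalin in PBS, and agitate overnight at room temperature.** This is the step that changes the result.
3. Wash, then incubate with Phase I antiserum at 1:5000 for one hour at 4°C.
4. Wash in PBS containing 1% BSA, and apply the fluorescent secondary for one hour on ice.
5. Wash again and post-fix for 20 minutes on ice in 4% formalin in PBS.
6. Acquire the samples, and subtract the mean fluorescence of the secondary-only control from each sample's mean.

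**Controls**

Take a polymer-negative strain through the same steps, and stain one aliquot of your culture with an unrelated antiserum. Both should stay near background.

**Interpretation**

The reason for the improvement is unsettled. Formaldehyde may tether loose capsule that would otherwise be shed in handling, or it may give antibody access to polymer in the periplasm. If your record will say that the signal is on the surface, first show that fixed cells exclude an antibody to a periplasmic protein, with permeabilized cells as the positive control.

Set the live readings aside, and record the culture's capsule status from the repeat on cells fixed overnight.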